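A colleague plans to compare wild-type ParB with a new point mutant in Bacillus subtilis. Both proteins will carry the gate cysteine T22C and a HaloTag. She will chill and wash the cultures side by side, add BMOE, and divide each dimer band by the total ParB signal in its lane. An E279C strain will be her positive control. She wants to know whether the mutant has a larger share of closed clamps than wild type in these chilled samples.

The quantity she wants is gate closure under identical handling, which is what T22C cross-linking reports. Trouble arises when the dimer is read as chromosome loading, because in chilled cells wild-type ParB barely cross-links despite being enriched at parS, while hydrolysis mutants cross-link strongly even without the strong sites. She makes no claim about loading or about growing cells, so her comparison holds. A faint wild-type band is expected, and the E279C strain will show whether the chemistry worked. She should run the experiment as planned and report the dimer fractions.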